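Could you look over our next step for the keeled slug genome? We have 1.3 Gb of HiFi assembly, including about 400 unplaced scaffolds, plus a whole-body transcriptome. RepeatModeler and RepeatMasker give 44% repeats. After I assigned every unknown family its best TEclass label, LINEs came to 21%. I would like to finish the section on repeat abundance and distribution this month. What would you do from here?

I would first search for long tandem arrays. Neither a transposon-oriented library nor RepeatMasker's short-unit search reliably detects them, so 44% could be far too low. Too few slugs have been examined to guess by how much.

Replace interspersed hits with Ns in a temporary assembly, and run Tandem Repeats Finder scaffold by scaffold using `2 7 7 80 10 50 500 -d -h -l 10`. Repeat one chromosome with the period limit at 2000, keeping that if coverage clearly rises.

Merge the hits as zero-based BED, because arrays get reported at multiple periods. Their union with RepeatMasker's intervals, divided by assembly size, is your new total. Give the tandem gain its own row, and softmask the untouched assembly with the union. Check that coding exons supported by your transcriptome mostly stay uppercase, and look for leftover periodicity in dot plots.

Next, run HiTE and present class ranges even if interspersed totals match. Forced TEclass labels may inflate your LINEs, so mark them provisional.

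Finally, plot tandem and interspersed densities as separate tracks. Summarize unplaced scaffolds on their own, checking long, nearly repeat-free ones for bacterial origin before counting them.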